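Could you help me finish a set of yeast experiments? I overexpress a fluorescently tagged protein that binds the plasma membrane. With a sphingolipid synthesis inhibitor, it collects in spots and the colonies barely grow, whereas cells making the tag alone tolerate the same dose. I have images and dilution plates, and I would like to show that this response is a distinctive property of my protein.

Plan one more experiment, because this treatment can turn even a benign membrane-targeted protein spotty and toxic. Your soluble tag cannot reveal that.

1. Give GFP the last nine residues of Ras2 at its extreme C terminus, keeping your vector and promoter.
2. Confirm that it is harmless, at the plasma membrane and similarly abundant without drug.
3. Treat all constructs together, count spots, and separately divide growth with drug by growth without.

If anchored GFP responds like your protein, report a general handling defect. Pursue only the excess as potentially distinctive.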